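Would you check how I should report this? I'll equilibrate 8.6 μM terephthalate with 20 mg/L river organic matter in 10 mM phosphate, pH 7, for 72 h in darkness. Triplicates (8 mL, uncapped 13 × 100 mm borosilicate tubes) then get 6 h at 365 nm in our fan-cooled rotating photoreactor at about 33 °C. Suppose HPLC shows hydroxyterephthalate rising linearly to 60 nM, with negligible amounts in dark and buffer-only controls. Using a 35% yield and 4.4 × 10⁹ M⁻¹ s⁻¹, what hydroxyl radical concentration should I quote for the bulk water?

Taken at face value, 60 nM over 21,600 s is 2.8 × 10⁻¹² M s⁻¹. Dividing by the 0.35 yield, the rate constant and 8.6 μM terephthalate gives 2.1 × 10⁻¹⁶ M. Only about 170 nM of probe reacts, or 2%, so treating its concentration as constant is fine.

The tubes are warm and uncapped, though, so could evaporation be inflating the product? Each exposes only about 1 cm² of water. At 33 °C, I'd roughly estimate a loss of 0.1 to 0.3 mL over six hours, allowing for the fan. From 8 mL, that concentrates the solutes by about 1 to 4%, less than the uncertainty in the yield. It could hide the 2% probe loss, but your calculation rests on product formation. Even a 20% overestimate would require losing more than a millilitre.

The straightforward calculation holds, supported by the linear rise and clean controls. Quote a bulk steady-state hydroxyl radical concentration of about 2.1 × 10⁻¹⁶ M under your 365 nm conditions, with the triplicate spread and the assumed yield and rate constant.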